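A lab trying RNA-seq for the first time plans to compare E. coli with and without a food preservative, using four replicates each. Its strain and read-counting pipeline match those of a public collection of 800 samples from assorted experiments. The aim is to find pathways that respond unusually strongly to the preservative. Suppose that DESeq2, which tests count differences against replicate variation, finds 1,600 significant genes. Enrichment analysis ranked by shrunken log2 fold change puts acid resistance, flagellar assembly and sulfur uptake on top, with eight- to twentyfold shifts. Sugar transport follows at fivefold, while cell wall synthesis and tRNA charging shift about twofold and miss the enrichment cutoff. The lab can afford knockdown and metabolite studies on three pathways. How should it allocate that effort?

The ranking rests on fold change, which reflects both how hard the preservative pushes on a pathway and how far that pathway's transcription tends to move when pushed. The second factor can vary greatly without saying anything about this compound. A large response and an unusual response are therefore different quantities, and the stated aim concerns the unusual one.

Noisy low counts are an unlikely explanation for the leaders, given four replicates and shrunken estimates. Ranking by significance would not help either. DESeq2 measures change against variation among replicates of the same condition, so a gene can be highly significant here and still swing twentyfold in many unrelated experiments.

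That possibility fits this list. As a matter of known E. coli biology, acid resistance, flagellar and sulfur uptake genes move widely with modest changes in growth, pH or medium, as do many sugar transporters. Cell wall synthesis and tRNA charging are generally held within narrower limits. For illustration, a sixteenfold shift is only two standard deviations for a pathway whose usual spread is two log2 units, whereas a twofold shift is four for one whose spread is a quarter of a unit. The present order could thus reverse, and following it risks spending the whole budget on generic responses.

The public collection can settle this without bench work, since its strain and pipeline match. Treatment-versus-control changes should be calculated within each experiment, so that differences between laboratories do not pass for responsiveness. Each gene's preservative response can then be divided by its spread across those comparisons, with a floor on the denominator to keep nearly constant genes from dominating. Enrichment is then rerun on these scores for all expressed genes.

Cell wall synthesis and tRNA charging may well rise, and some current leaders will probably fall, although acid resistance could remain exceptional. The winners cannot be named confidently before the calculation. The lab should hold the money until it is done, then give the knockdown and metabolite work to the three pathways that most exceed their own usual range.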